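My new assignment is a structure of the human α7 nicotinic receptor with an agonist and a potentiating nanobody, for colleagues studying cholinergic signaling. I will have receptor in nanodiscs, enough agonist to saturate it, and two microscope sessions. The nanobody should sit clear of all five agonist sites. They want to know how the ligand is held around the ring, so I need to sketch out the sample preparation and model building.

My instinct is to assume that five uncovered sites mean five ligands. That reasoning fails for α3β3γ2 GABAA receptors, where adding the potentiator α3NB83 ahead of GABA leaves one pocket closed with no agonist visible. Reversing the order gives density in both. The effect is not established for α7, but it is cheap to guard against.

I will therefore equilibrate with agonist and add the nanobody afterward. I will note every subunit it touches and compare all five pockets at one contour, without imposed symmetry. Each ligand will need its own density, whatever loop C looks like.

Since this is a different receptor, I will also divide one preparation into replicates of both orders. I will measure binding of the same agonist, radiolabeled, without washing and at grid concentrations and times, alongside silent-binder and nonspecific-binding controls. A consistent nanobody-first deficit would indicate real occupancy loss. Matching values would make me reassess the map before calling a site empty.

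The first microscope session goes to the agonist-first sample.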